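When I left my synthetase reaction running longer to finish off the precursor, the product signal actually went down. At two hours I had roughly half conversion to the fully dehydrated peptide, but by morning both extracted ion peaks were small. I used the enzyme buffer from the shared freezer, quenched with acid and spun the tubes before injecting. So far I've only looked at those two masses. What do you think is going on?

Most likely, thiol in the shared buffer is adding to your dehydrated residues, moving the product to masses you haven't extracted. Check the recipe and reopen the full scans.

1. Look for product plus 154.01 Da (DTT) or 78.01 Da (mercaptoethanol), including multiples. If present, make fresh thiol-free buffer, with 0.1 to 0.5 mM TCEP if needed, though that can add slowly too.
2. If no new peaks appear, the peptide may have precipitated. Extract the pellet with 50% acetonitrile, and add acetonitrile before spinning next time.
3. Shorter fragments suggest proteolysis, so repurify the enzyme or add EDTA-free inhibitors.

Also check for partly dehydrated or phosphorylated (+79.97 Da) intermediates. Next time, double the enzyme, use fresh nucleotide, and sample at one, two, four and six hours.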